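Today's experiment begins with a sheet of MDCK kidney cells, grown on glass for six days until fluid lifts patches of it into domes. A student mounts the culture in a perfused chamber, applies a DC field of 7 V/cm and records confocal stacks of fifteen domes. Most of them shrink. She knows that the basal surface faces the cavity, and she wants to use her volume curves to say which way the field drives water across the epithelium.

You are probably thinking basal to apical, out of the dome. But the field also makes the surrounding sheet crawl, which we call electrotaxis. That movement probably breaks the seal at the rim, so a dome can empty even while water is being driven in. Stall the migration and domes inflate. Her measurement can have the wrong sign, and more domes would only repeat the error. Tracking the cells reveals the problem, but she has to stop them to remove it.

Here is how. On flat monolayers, at your working field, titrate the PI3K inhibitor LY294002 until velocity along the field is near zero. Start around 25 µM. Don't add extra for safety, because 50 µM can reverse migration. Don't substitute blebbistatin, which relaxes the wall and exaggerates swelling.

Remove silicone stencils, since they absorb the drug. Preincubate for an hour and perfuse the same concentration throughout. Run field and sham, each with and without inhibitor, recording one hour of baseline, four of stimulation and three of recovery. Take 1 µm slices at least every ten minutes, including the surrounding sheet, and divide each volume by its baseline.

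Now, stalling can be patchy, so measure velocity around every dome. Choose a cutoff from sham motion without looking at volumes, and apply it to all four groups. Estimate transport only from domes below it, and report the others separately.

Compare those stimulated domes with drug-treated shams, and plot volume change against local speed. Expect shrinking to become swelling as speed falls. Test whether ouabain, bumetanide or CFTR inhibition reduces the swelling. Call persistent shrinkage outward transport only after excluding movement and leaks.

The field appears to fill a lumen whichever surface faces it. That remains provisional, resting on one cell line and one inhibitor that might itself affect transport, so claim a direction rather than a rate.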